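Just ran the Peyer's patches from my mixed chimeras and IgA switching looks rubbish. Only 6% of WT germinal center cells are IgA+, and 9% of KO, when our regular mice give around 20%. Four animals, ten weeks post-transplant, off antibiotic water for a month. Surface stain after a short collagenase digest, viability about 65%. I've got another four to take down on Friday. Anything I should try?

I'd suspect the prep first, so skip collagenase on Friday. Peyer's patch B cells come out mechanically, and 65% viability suggests you're losing fragile germinal center cells.

1. Press the patches through a 70 µm strainer into cold medium with 2% serum, keep them on ice and stain promptly. Aim for over 85% viability.

2. Take down a regular mouse alongside, and digest half its patches the old way. If only the digested half is low, you've found the problem. If both halves give around 20% and the chimeras stay low, the difference is biological.

3. Stain an aliquot for intracellular IgA, which survives any surface clipping. Use a fixable viability dye, gate on B220+ GL7+ Fas+ cells, and exclude CD138-high plasma cells.

4. If the control looks fine, the likeliest explanation is flora that hasn't recovered from the antibiotics, which can take more than a month. Give future cohorts dirty bedding from your regular mice once antibiotics stop. If you can test the regular mouse before Friday, you'll know whether to hold these four for three or four weeks on that bedding.

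Don't read much into 6% versus 9% yet. Compare KO with WT within each mouse, and analyze the two harvests separately if the prep changes. That paired comparison can still be informative when overall switching is low.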